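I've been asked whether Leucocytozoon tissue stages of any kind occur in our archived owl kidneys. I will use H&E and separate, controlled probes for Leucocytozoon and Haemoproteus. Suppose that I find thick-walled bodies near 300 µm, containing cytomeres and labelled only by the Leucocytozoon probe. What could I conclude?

Haemoproteus would be most people's worry, but the separate probes exclude it. What catches my eye is the familiar outline, which unlike objects can share. Pollen software overcounts viable grains because stained blobs resemble them. Likewise, meronts crowded in a vessel can resemble one megalomeront, and naming the stage would take actin staining with a check for lining, erythrocytes and branches.

My bodies could well be clusters. But that matters only if the two identities give different answers, and both are Leucocytozoon tissue stages in the kidney.

I could therefore answer yes. I'll run the planned sections, photograph the labelled bodies, and report Leucocytozoon exo-erythrocytic stages as present in each positive kidney.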